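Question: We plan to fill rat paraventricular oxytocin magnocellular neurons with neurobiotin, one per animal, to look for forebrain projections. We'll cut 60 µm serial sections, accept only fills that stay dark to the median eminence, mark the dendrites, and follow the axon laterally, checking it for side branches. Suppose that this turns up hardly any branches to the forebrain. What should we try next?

Best answer: Most people would blame weak filling, but fills that stay dark to the median eminence make that a poor first suspect.

I would ask why you say "the axon". A search for something assumed to be unique ends at the first find, and any others get filed with the leftovers. Here the lateral fiber ends the search, and the leftovers are called dendrites. A forebrain projection leaving the soma independently would never appear among your side branches, and you could wrongly conclude that the cell serves only the pituitary.

Rat vasopressin magnocellular neurons can send two to four axon-like processes from the soma and proximal dendrites. For oxytocin cells that is only grounds for suspicion, but you can check it in the same tissue before filling more.

At 100×, list everything leaving the soma and proximal dendrites, including in adjacent sections, and verify each origin through focus. Follow each process to its end before naming it. An independent process is axon-like if it travels far at constant diameter, branches extensively into thin strings of beads, or contains the vesicular glutamate transporter vGluT2. Beading alone won't do. Keep separate counts of independent axon-like processes, collaterals of a main axon, and short, ambiguous beaded twigs. Where a fiber vanishes at the fornix, stria medullaris or internal capsule, search along the tract and in its targets, and report any connection across the gap as inferred.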